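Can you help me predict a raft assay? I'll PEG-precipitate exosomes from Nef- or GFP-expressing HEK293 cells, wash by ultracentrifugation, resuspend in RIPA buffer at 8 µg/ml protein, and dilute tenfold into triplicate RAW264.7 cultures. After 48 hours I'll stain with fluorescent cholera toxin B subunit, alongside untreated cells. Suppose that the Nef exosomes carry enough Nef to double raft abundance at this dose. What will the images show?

Let's work out what reaches the macrophages. A tenfold dilution gives us 0.8 µg/ml exosome protein, but it also gives us 10% RIPA. With a typical recipe, that means about 0.1% NP-40 or Triton, 0.05% deoxycholate and 0.01% SDS. The nonionic detergent alone is roughly five or more times its critical micelle concentration, at a level used to permeabilise cells within minutes, and we are leaving it on for 48 hours.

Could serum rescue the cultures? Albumin and lipoproteins bind some detergent, but they would have to sequester nearly all of it, which is unlikely at about 1 mg/ml. The RIPA will also have dissolved the exosomes beforehand, so we lose the vesicles that were meant to deliver Nef.

We might also worry about toxicity from Nef itself or from residual PEG. After washing, and at this protein dose, both should be minor beside the detergent, which hits the GFP wells equally.

So we should expect lysed or detached cells in both the Nef and GFP wells, with debris and perhaps bare nuclei, while untreated cells show normal surface staining. Any remnants may bind cholera toxin B brightly, because GM1-rich membranes resist detergent, but that would not represent raft induction. We won't see the doubling. We should resuspend fresh pellets in PBS or medium, lyse only a separate aliquot in RIPA for protein measurement, and dose intact exosomes alongside a matched vehicle control and a viability stain.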